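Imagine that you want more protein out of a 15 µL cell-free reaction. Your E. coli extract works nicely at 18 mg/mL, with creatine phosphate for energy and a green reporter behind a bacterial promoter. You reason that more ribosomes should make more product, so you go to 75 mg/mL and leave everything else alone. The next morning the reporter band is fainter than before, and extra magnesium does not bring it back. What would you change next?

Change the nucleoside triphosphates, the NTPs. Their best level goes up as extract goes up, and keeping the old dose can cost you most of your yield. Call 1 mM each of ATP and GTP, with 0.67 mM each of CTP and UTP, one dose. Try one, two and three doses at both extract concentrations, then revisit magnesium. Why both? High NTPs inhibit ordinary reactions, so testing only there would point you the wrong way. Expect two or three doses to bring you back toward your original yield, with little beyond it. Few extracts have been examined, so check yours.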